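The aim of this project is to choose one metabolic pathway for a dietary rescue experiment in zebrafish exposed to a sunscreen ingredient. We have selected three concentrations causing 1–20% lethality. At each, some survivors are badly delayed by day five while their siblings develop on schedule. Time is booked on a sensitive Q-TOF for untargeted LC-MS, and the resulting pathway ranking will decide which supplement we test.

The conventional design would rank pathways from pools of dozens of larvae, but a few badly delayed animals could then put general sickness at the top of the ranking. Nothing in the pooled data would identify their contribution, and the extra tissue may add no usable features.

We will therefore keep one animal per sample. About 16 embryos per concentration will develop in separate wells alongside same-clutch vehicle controls. Survivors will be scored and frozen individually, and 8–12 per condition, spanning the phenotypes, will each be extracted in 500 µL of 80% isopropanol. Spare controls will supply a pooled technical reference.

Before ranking pathways, we will mark delay on a principal component plot and inspect later components for treatment patterns. If increased features become fewer with dose while decreases keep rising alongside severe delay, we will interpret a lower concentration. The chosen pathway will remain a hypothesis about cause.

Single-larva coverage has not held up in every laboratory. A preliminary run of one, two and ten larvae will check that our candidate pathways stay detectable.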